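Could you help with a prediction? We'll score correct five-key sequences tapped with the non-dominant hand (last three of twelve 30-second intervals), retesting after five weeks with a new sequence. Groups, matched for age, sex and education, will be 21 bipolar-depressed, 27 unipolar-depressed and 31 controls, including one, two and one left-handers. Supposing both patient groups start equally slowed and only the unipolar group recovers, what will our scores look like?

Sequential tapping combines motor speed with learning. Scores climb quickly over the early intervals and then level off, so the last three mostly reflect practised speed and accuracy. A new sequence at retest removes most sequence-specific carryover, although familiarity with the task usually gives everyone a small gain.

The left-handers will tap with their right hands and may be less strongly lateralised, but everyone uses the non-dominant hand, and they make up only 3–7% of each group. Even a 20% advantage would shift the gaps between groups by less than 1%, so keep them in.

On your assumptions, controls will complete the most correct sequences at baseline, with both patient groups a similar distance below. At five weeks, controls should hold steady or improve slightly. The bipolar group should change by about the same amount and so remain behind, while the unipolar group gains the most, approaching the controls. Individual scores will overlap, but the means will form a group-by-visit interaction, with the extra unipolar gain representing motor recovery.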